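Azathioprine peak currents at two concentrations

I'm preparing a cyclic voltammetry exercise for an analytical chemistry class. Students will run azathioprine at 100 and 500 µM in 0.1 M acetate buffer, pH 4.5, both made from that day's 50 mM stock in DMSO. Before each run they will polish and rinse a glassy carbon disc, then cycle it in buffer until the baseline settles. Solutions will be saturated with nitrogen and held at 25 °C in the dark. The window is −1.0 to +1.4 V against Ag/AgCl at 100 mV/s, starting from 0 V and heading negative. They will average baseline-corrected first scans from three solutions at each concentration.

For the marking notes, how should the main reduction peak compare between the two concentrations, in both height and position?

The main cathodic peak is the irreversible reduction of azathioprine's nitro group, principally to the hydroxylamine. Under diffusion control at a fixed scan rate and pH, its height is proportional to concentration and its potential is independent of concentration. Polishing and using first scans limit interference from accumulated products.

The solutions also differ in DMSO, at 0.2% and 1% by volume, which a buffer baseline would not cancel. However, DMSO is not appreciably reduced in this region, and any oxidation near the positive limit comes after the peak has been recorded. The extra solvent raises viscosity by roughly 2%, lowering the current by roughly 1%, which is negligible against a fivefold change.

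Uncompensated resistance does not cancel either, because the stronger solution passes more current. As a rough estimate for a 3 mm disc, an extra 50 µA through a few hundred ohms moves the peak 10–30 mV negative. Proton consumption also rises, but 0.1 M acetate near its pKa comfortably supplies the roughly 2 mM required, so the local pH barely changes.

The marking notes should expect a baseline-corrected peak about five times as high at 500 µM as at 100 µM, at nearly the same potential. A ratio slightly below five and a negative shift of up to a few tens of millivolts at the higher concentration are acceptable and do not indicate a different reaction.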